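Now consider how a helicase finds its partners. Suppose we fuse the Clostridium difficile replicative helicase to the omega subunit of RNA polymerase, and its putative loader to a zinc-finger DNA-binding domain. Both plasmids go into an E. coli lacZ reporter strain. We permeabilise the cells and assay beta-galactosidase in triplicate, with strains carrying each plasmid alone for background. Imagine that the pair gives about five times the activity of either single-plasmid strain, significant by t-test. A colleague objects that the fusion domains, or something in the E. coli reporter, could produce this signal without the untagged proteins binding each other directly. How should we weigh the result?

I start from what switches this reporter on. The zinc finger holds the loader near a weak promoter, and contact with the helicase recruits omega-tagged RNA polymerase. Any alternative explanation must produce a fivefold increase only when both fusions are present.

Could the fusion domains do that? A loader fusion that activated transcription alone, or a helicase fusion that raised it generally, would show up in the single-plasmid strains. Omega and the zinc finger have no appreciable affinity for each other, which is the basis of the assay. One protein could stick to the opposite tag, which these controls don't strictly exclude, but that would require a fortuitous interaction strong enough to mimic recruitment. Carrying two plasmids could also alter growth or expression, though I would expect a modest shift in density-normalised activity, well short of fivefold.

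Could something in E. coli bridge them? The host has its own helicase and loader, DnaB and DnaC, and both test proteins may bind DNA. But a protein bridge would have to engage both partners from a very distant species and hold them productively at the promoter. Nonspecific DNA binding would tend to scatter the helicase across the chromosome, and offers little reason for strong loader-dependent activation at this one site. Both routes demand more coincidences than a helicase binding its own predicted loader.

I would therefore take the result as good evidence that the two proteins interact, most probably directly. The colleague's alternatives are possible but unlikely, and don't overturn that reading. I would report an interaction in a bacterial two-hybrid assay. Pairing each fusion with an unrelated partner on the opposite tag would tighten the specificity claim, and purified proteins would be needed to demonstrate direct binding formally. Whether the partner actually loads the helicase onto DNA is a separate functional question.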